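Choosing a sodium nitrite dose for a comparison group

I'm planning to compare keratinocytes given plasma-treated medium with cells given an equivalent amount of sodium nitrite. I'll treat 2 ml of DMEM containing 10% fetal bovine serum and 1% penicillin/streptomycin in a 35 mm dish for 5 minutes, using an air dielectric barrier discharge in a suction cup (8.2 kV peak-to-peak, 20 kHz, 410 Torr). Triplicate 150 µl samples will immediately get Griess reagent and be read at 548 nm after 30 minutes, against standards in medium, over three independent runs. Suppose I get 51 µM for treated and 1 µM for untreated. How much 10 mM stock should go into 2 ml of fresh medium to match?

In the Griess reaction, nitrite diazotises sulfanilamide in acid, and the product couples with naphthylethylenediamine to form a pink azo dye. Serum proteins can add slight turbidity or alter colour yield, but your treated samples, untreated samples and standards all contain the same medium, so those effects are accounted for. To mimic a 50 µM rise, plasma would have to make the serum produce a large new absorbance at 548 nm, which is implausible. An air discharge, meanwhile, readily produces tens of micromolar nitrite, so you can take the increase as real.

Fresh medium already contains the 1 µM background, so you need to add 51 − 1 = 50 µM. The stock volume is (50 µM × 2,000 µl) / 10,000 µM = 10 µl.

**Add 10 µl of 10 mM sodium nitrite to 2 ml of fresh medium**, or to 1,990 µl for an exact 2 ml total. That supplies 100 nmol and brings the total to about 51 µM, matching the nitrite in your plasma-treated medium.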